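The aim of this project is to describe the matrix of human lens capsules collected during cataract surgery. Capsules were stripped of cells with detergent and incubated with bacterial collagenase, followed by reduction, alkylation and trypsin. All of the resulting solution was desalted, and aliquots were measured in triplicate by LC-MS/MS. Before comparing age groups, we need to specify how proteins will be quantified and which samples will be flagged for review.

**Quantification.** Spectra will be searched with trypsin specificity. Each chain and family will be expressed as a percentage of summed matrix peak area, leaving out cellular contaminants.

**Expected profile.** We anticipate that collagen IV will be a major signal. Predicting a minor one from the loss of searchable helical peptides overlooks the collagenase-resistant NC1 domains, which our preparation retains and which probably produce intense peaks. Low coverage alone will therefore not count against a sample.

**Review criteria.** We will flag samples whose total collagen IV falls to nidogen levels, or whose α1:α2 ratio departs substantially from 2:1, with tolerances based on replicates. For these, we will examine NC1 peptides and check retained digest for residue by centrifugation and microscopy. Collagenase treatment will not be accepted as sufficient explanation.

**Scope.** An eighth to a fifth of matrix area is a tentative expectation for retinal vessels and may not hold for capsules. We will establish our own range before comparing ages, and will not interpret percentages as absolute content.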